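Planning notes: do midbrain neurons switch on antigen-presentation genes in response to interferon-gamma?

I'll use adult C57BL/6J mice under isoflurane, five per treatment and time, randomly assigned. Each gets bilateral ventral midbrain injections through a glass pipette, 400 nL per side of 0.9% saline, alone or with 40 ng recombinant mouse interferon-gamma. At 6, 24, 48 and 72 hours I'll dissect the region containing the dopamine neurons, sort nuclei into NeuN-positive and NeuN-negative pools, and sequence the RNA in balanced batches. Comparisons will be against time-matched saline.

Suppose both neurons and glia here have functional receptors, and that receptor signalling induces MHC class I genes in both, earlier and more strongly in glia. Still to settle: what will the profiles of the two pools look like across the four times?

The pipette track and injected volume will themselves provoke some inflammation, especially in glia, and that can raise MHC class I transcripts. To obscure the result, this injury would have to drive the genes nearly as hard as the cytokine does. That is unlikely with a fine pipette against 40 ng of interferon-gamma delivered locally. Both arms also receive the same injury, so the time-matched saline comparison accounts for its changing background.

I expect induction in both pools, with the NeuN-negative pool leading. The timings below are rough.

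At 6 hours, the NeuN-negative pool should show strong induction of Stat1, Irf1 and other early targets, with H2-K1, H2-D1, B2m, Tap1 and Psmb8 already rising. Neurons should show early signalling genes but little or modest class I induction.

At 24 hours, glial class I expression should be at or near its peak, and neuronal expression should be clearly above saline, though lower than in glia.

At 48 hours, neurons should be near their peak or plateau, while the glial response holds or starts to fall.

At 72 hours, both will probably be declining as the single dose clears, with class I genes outlasting the early targets.

I'll test treatment, time and pool together, with mouse as the replicate. The expected conclusion is that midbrain neurons do switch on antigen-presentation genes, later and less strongly than the surrounding glia.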